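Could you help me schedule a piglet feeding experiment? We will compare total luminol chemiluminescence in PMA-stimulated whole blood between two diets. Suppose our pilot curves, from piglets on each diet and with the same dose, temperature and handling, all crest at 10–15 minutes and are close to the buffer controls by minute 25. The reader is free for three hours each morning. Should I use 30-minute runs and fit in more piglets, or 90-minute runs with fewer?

Most people would try the 30-minute runs first, and here that is the right choice.

A short run causes trouble when it ends while the light is still increasing, because both peak height and total output are then underestimated. That happens when a pig schedule is carried over to horse whole blood, which peaks at around 50–60 minutes with about 0.9 µM PMA. Your pilot curves, however, rise and fall inside half an hour. They come from the species and protocol you will use, and they cover both diets. Another hour would mostly record background.

Keep the PMA dose, temperature and handling as they were in the pilot. Stagger the bleeding so that each sample waits a similarly short time, and put piglets from both diets in every run. Give each animal a parallel tube with buffer in place of PMA, subtract its readings, and calculate the area under the corrected curve from 0 to 30 minutes. Book the short runs and use the spare time for more piglets.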